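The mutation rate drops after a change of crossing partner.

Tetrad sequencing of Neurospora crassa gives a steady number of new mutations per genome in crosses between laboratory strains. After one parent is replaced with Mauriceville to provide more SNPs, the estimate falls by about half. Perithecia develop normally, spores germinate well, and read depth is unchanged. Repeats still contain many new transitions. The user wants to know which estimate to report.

The likely cause is that two very different genomes have been averaged. Mauriceville (FGSC2225) is naturally mutant in rid and undergoes little repeat-induced point mutation (RIP). Its partner mutates its own repeats before the nuclei fuse but does not make up the deficit. Deeper sequencing or looser filters cannot recover mutations that never occurred.

To confirm this, sort the 2:2 mutations by parental haplotype, counting each once per ascus. Look for dense runs of C-to-T or G-to-A changes in the laboratory parent's repeats and only sparse changes on Mauriceville chromosomes. Check both rid sequences too. Do make this comparison, since the deficiency rests on limited evidence and may be incomplete. If both genomes look equally depleted, test mutation detection in repeats instead.

To fix the estimate, correct each parent's counts for simulated mutation recovery in duplicates, flanks and other sequence, then divide by the number of asci. Quote the laboratory parent's full value as the proficient rate, and put Mauriceville on its own line. Verify any future partner before pooling its counts.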